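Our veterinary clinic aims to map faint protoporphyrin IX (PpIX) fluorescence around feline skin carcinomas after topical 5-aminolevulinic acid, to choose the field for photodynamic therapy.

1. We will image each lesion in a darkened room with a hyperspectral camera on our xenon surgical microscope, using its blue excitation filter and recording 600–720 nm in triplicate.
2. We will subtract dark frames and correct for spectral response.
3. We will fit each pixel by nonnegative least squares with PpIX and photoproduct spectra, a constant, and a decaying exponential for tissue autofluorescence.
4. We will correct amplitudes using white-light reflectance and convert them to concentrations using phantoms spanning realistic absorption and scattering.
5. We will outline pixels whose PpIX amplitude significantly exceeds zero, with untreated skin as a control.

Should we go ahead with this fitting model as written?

The field boundary will lie where PpIX is faintest, so I care most about what else the fit could assign to its 635 nm peak. Room light and detector offset are covered by the darkened room and dark frames, and the photoproduct term allows for the main spectral change from bleaching. The phantoms should help convert a true amplitude into a concentration, but cannot show that the amplitude is real.

I am less comfortable with a constant plus an exponential as the entire background. Haemoglobin absorption falls steeply just above 600 nm, which can bend autofluorescence into a shoulder near the PpIX peak, especially in inflamed skin. The xenon lamp also emits strongly in the red, and anything leaking through the blue filter will be reflected into the camera yet be absent from the dark frames. Neither contribution need follow an exponential, so the fit may use PpIX to fill the gap. Correcting amplitudes afterwards would only rescale that error.

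Would longer exposures or more repeats help? They shrink random noise but leave the mismatch intact, so a small false amplitude becomes more significant while the real PpIX bleaches. With zero as the threshold, better sampling could actually give a worse outline.

Nor would I expect a longer incubation with 5-aminolevulinic acid to rescue the margin. Normal epidermis and follicles also make PpIX, and they can catch up as tumour accumulation levels off, so brightness may rise while contrast falls. Even a perfect fit could then outline where the cream was applied. Untreated skin cannot expose that problem, because it never received the precursor. I am quite sure that exceeding zero is the wrong criterion, and moderately sure that the background error will be large enough to matter.

I would not go ahead as written. I would keep nonnegative least squares and both porphyrin spectra, but replace the assumed background with a few measured components, taken from lesions and surrounding skin before application and from a nonfluorescent reflector under the same blue light. I would check that this model returns negligible PpIX on separate pretreatment images of normal and inflamed skin. I would then draw the field where corrected PpIX exceeds the range in comparable healthy skin given the same cream for the same, fixed time.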